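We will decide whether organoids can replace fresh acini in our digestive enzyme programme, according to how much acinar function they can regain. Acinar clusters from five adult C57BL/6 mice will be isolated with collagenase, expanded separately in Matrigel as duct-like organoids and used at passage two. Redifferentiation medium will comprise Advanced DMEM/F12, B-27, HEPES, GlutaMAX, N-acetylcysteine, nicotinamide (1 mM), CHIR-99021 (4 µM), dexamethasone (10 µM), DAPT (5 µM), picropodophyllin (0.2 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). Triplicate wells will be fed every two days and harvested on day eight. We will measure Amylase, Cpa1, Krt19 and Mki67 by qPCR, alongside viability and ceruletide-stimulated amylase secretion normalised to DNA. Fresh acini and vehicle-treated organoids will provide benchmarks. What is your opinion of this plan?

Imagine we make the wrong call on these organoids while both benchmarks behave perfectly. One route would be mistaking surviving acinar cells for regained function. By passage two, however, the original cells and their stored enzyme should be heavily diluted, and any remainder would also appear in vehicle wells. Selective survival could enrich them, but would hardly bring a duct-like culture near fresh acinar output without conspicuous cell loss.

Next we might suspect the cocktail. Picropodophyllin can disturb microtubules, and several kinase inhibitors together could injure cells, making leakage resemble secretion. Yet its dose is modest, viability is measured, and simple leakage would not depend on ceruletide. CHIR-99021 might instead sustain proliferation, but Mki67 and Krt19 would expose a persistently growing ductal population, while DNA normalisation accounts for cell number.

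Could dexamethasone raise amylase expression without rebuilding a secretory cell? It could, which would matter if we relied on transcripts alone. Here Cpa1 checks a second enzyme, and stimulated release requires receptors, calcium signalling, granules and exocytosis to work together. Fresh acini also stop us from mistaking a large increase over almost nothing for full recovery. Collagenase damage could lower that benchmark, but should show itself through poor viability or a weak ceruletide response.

That leaves the opposite mistake: could we reject the organoids because our schedule held them back? We feed the same cocktail throughout, although a duct-like cell on day zero and a partly acinar cell on day six may respond quite differently. Reasoning raises that possibility but cannot name the drugs concerned. It has been found experimentally in this culture system that dexamethasone and picropodophyllin both act as early triggers and then hinder maturation.

During roughly the first four days, starting from duct-like cells, they help, so omitting them altogether is no remedy. After that, dexamethasone lowers Amylase and Cpa1, and picropodophyllin lowers at least Amylase. The strong late rise in enzymes comes when both are withdrawn. This applies to early-passage organoids from normal adult mouse acini, which is exactly what we have. Fresh acini need no such trigger, and later passages recover less well anyway. The evidence is narrow, and four days may not be the optimum, but eight days of exposure risks understating what our cells can regain.

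I would give 10 µM dexamethasone and 0.2 µM picropodophyllin on days zero and two only, with complete changes to medium lacking both on days four and six. We should keep continuously treated wells from all five mice to measure the difference in day-eight Amylase and Cpa1, and base our decision on the better schedule.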